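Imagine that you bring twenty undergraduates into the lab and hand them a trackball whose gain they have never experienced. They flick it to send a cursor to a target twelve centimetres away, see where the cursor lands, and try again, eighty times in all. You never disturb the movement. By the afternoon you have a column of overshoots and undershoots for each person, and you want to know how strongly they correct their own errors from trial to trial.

Regress over all eighty, and you largely measure them learning the gain, because those big, one-sided opening misses pull the rate down. Instead, work backward for each person. Take the last ten errors and compute a robust mean with its 95% confidence interval. Keep adding one earlier trial until you reach the beginning, then choose the window where that interval was narrowest. Within it, robustly regress error change on current error, including an intercept. Minus the slope is your rate. The evidence here is mainly simulation, so plot that window and confirm it is level near zero.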